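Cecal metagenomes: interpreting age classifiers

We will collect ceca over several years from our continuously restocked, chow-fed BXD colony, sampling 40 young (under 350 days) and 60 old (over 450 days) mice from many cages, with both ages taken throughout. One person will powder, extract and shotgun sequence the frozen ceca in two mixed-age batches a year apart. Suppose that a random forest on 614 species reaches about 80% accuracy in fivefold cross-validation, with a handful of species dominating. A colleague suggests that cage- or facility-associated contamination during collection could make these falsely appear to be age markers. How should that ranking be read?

The signal begins as bacteria in a living cecum, where cage mates share organisms and the facility's flora can drift over years. Such drift would mimic ageing if young and old mice came from different periods or a few separate cages. Here the colony is continuously restocked, both ages are sampled throughout, and many cages contribute. A passing facility organism should therefore reach both groups. Cage mates split across folds could flatter the accuracy somewhat, but a single cage's peculiarities are unlikely to dominate 100 mice.

At dissection, bacteria from instruments, fur or the bench could enter the sample. Cecal contents hold roughly 10^10 to 10^11 bacteria per gram, so trace additions would supply a negligible share of reads. To create leading predictors, they would need to be both measurable and consistently associated with one age group, and this collection scheme offers no evident route to that.

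Freezing, powdering and extraction can lose DNA or leave tough cells unlysed, while sequencing and classification miss some taxa. These losses alter the measured composition, but one operator and mixed-age batches apply them to both groups. Differences between the two runs should mainly add noise. At the final step, the forest ranks relative abundances by predictive usefulness, and correlated species can share or exchange importance, making the precise order less secure than the leading set.

The ranking is therefore best read as a real set of age-associated species in this colony, with contamination an unlikely explanation. Accuracy of about 80%, against 60% from always guessing old, indicates a useful but moderate signal. Holding out whole cages or a sequencing batch would be a simple confirmation, and most of the signal should survive. The leading species are candidate age markers, although the ranking does not show that they cause ageing or would transfer to another facility.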